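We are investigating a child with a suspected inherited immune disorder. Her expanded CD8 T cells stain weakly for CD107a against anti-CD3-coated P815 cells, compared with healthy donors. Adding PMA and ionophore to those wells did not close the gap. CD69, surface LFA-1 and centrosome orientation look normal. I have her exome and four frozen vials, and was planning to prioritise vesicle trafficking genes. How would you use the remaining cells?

Keep integrin activation and cytoskeletal linkage genes on your list. Your drugs bypass the TCR, but her cells must still grip a target to degranulate fully. LFA-1 can be present without working, and such a failure can leave CD69 and centrosome orientation untouched.

Pilot the following on donor cells. The supporting work is mostly in mice and laboratories do not all agree, so see how much release drugs alone produce and whether targets add to it.

Spend the first vial on four conditions: medium, 10 ng/mL PMA with 1 µM A23187, coated P815, and drugs with coated P815. Titrate anti-CD3, run 10 µg/mL blocking anti-LFA-1 against isotype, and measure CD107a and CD69 after 90 minutes. Check ICAM-1 on your P815 stock, remembering that an ineffective block does not clear other integrins.

Now take the drugs-only value away from the drugs-with-P815 value. This is your most informative comparison. If she matches donors with drugs but gains little from targets, favour a contact problem. If she falls short with drugs alone while donors respond convincingly, favour a secretory problem.

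Use the second vial for conjugation. Dye effectors and targets different colours, combine them 1:1, centrifuge at 100 × g, incubate, and resuspend in 2% paraformaldehyde. Divide two-colour events by total T cell events. Your centrosome scoring could not count cells that never attached.

With the third, compare beads carrying a TCR ligand against beads carrying that ligand plus ICAM-1 on the same surface. Peptide-MHC is standard, but her polyclonal cells will need a submaximal amount of anti-CD3. Failure to benefit from ICAM-1 implicates the LFA-1 pathway.

Let those results decide the last vial. If contact is abnormal, examine ICAM-1 adhesion and DNA tension probe signals, treating force as the less proven explanation. If contact is sound, study granule transport, docking and fusion. For now, her report should leave adhesion, delivery and fusion open.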